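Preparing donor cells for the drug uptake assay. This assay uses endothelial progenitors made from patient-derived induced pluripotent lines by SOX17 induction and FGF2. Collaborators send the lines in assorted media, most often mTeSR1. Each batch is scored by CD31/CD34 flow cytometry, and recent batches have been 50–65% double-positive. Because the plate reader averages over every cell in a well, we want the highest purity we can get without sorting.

1. Give each incoming line about three passages in albumin-free E8 before banking or induction. Prior growth medium can change purity by roughly a third of the population, which extra FGF2 will not restore.
2. Keep a portion in its original medium, because the benefit is established for only one embryonic line and patient lines may differ.
3. Induce both portions identically and score CD31/CD34 on the same day, so that timing cannot explain a difference.
4. Bank E8-adapted stocks wherever they convert better, so that later batches start from adapted cells.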